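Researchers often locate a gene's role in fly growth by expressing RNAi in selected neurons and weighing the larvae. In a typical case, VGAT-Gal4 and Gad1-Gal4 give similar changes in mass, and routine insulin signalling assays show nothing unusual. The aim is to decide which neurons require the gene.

**1. How do you test the insulin-producing cells (IPCs), the essential step here?**

Drive RNAi with Ilp2-Gal4. Separately, shield IPCs from VGAT-Gal4 knockdown using Ilp2-LexA and LexAop-Gal80, confirm reporter loss, and see whether mass normalises.

**2. Why aren't the matching phenotypes enough?**

Different neurons could cause them. The common lines have different larval patterns, each only partly GABA-positive, and only VGAT-Gal4 includes the growth-regulating IPCs.

**3. Can normal insulin assays replace these crosses?**

They cannot, because IPCs seem capable of changing body size without changing those readouts.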